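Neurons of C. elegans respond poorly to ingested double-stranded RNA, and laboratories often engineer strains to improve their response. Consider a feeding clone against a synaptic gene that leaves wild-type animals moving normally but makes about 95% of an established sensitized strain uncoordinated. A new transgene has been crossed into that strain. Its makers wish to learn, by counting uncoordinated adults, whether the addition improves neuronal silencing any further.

An improvement can be seen only after the established strain's response has been lowered. The dilution required may be surprisingly slight. A clone that fails in wild type may barely carry sensitized animals over the threshold for a phenotype, and losing a third of the dose can then leave most of them normal. Twofold steps risk passing over the whole useful range.

Combine the clone with empty-vector culture of equal density so that it makes up 100%, 85%, 75%, 67% and 50% of the volume. Test the established strain and select the strongest mixture giving about 5–20% uncoordinated animals. This low baseline leaves ample room for an increase. Compare the strains on a single batch of those plates, with vector-only controls for each, and confirm with a second weak clone.

The narrow range rests on little evidence and must be checked for each clone. If the pilot drops abruptly, test between the adjacent mixtures. If penetrance remains high at 50%, continue downward.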